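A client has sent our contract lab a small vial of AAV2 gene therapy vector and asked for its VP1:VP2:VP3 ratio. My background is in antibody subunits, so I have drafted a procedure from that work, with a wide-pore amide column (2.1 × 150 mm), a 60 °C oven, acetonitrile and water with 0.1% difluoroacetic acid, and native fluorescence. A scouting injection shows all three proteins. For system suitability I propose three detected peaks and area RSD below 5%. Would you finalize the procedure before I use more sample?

Your draft needs two changes: a starting column temperature of 25 °C and a suitability requirement for VP1/VP2 resolution. As written, it could pass while understating VP1:VP2 by about a factor of two and wrongly showing VP2 as the more abundant. These proteins are close neighbors in amide-HILIC, and the weaker retention at 60 °C lets VP1 signal be booked as VP2. Peak count, RSD and the VP3 result can all look normal when this happens.

I would write the procedure as follows.

1. **Separate cool.** Use your existing mobile phases at 25 °C and 0.1 mL/min. After loading at 85% acetonitrile, apply a 21-minute ramp from 64.5% to 58.5%. Extend the run if cooling delays the last peak.
2. **Assign the peaks.** VP3 precedes VP1, and VP2 comes last. A minor feature between VP3 and VP1 probably contains modified VP3 and must be integrated on its own.
3. **Confirm the temperature.** Reserve sample for injections at 25, 45 and 60 °C. Adopt the condition with the best VP1/VP2 resolution, aiming for nearly baseline separation, provided recovery and carryover are satisfactory. Treat offsetting changes in the two areas as a sign of coelution. Do this even though sample is scarce, because the basis for 25 °C is slim and your column may behave differently.
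4. **Convert the areas.** For each protein, calculate q = area ÷ tryptophan count, then copies = 60q/Σq. Expect this approximate adjustment to trim VP1:VP2 by some 20%. It addresses detector response only.
5. **Verify by mass.** Obtain deconvoluted intact MS data, total the extracted ion areas across the proteoforms of each VP, and express them out of 60.
6. **Report what is resolved.** If separation is inadequate and there is no independent confirmation, give the client (VP1 + VP2):VP3.

State the column temperature on the certificate, and note that both fluorescence and MS give method-dependent estimates. Do not carry the cool setting over to your reversed-phase procedures.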